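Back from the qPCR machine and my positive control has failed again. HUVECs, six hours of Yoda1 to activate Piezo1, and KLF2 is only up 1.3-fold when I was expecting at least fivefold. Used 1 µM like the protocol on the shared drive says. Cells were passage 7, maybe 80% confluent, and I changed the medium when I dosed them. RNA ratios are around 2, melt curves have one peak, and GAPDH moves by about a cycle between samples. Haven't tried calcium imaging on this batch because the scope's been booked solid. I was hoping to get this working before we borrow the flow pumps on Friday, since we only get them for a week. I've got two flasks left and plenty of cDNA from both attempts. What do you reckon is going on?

I reckon 1 µM is too little, especially if the Yoda1 stock is old or has precipitated. The medium change may also have raised baseline KLF2, and subconfluent passage 7 cells can respond weakly.

Today, rerun your cDNA with two other reference genes, such as RPLP0 and TBP, plus KLF4. One cycle of GAPDH drift could hide a twofold change, though probably not your whole shortfall.

Then plate one flask to reach confluence, feed the night before, and spike in fresh Yoda1 at 1, 3 and 10 µM alongside matched DMSO. Harvest at two and six hours, checking for detachment.

Save the other flask for Friday and go ahead regardless, since laminar shear is itself a strong KLF2 control. Line up younger cells now in case that fails too.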